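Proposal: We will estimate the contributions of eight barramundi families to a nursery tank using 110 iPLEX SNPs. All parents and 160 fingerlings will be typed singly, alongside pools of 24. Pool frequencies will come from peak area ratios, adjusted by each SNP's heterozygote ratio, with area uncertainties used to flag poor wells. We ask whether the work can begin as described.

Review: Unequal detection of the two alleles is the familiar objection, and the heterozygote adjustment addresses it. What goes untested is the reading given by an allele that isn't present. In any two-part ratio, a small false signal matters little at equality and most at the extremes.

Here such signals are common, probably owing to baseline noise. Pools lacking a family's distinctive allele would seem to contain it, so a failed family could be reported as surviving.

I recommend two amendments first. Put the uncertainties into the calculation, subtracting each from its area before computing the proportion. Treat corrected totals below about 3 as missing, and set remaining negatives to zero. Plots of the single fish should show narrower homozygote clusters and nearly unchanged heterozygotes, though better family estimates from this step remain unproven. Also calibrate each SNP on all three genotype means, since a homozygote can average 0.75 where 1 is assumed. Assign AA, AB and BB the frequencies 0, 0.5 and 1, interpolate pools between them, and clamp at the ends.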